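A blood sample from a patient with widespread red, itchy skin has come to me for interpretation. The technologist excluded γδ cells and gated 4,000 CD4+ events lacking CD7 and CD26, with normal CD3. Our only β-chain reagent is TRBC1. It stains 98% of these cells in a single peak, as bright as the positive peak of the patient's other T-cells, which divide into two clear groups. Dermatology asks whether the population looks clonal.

I would hold back if the evidence were a dim subset, because staining TRBC1 alone can produce those without any clone. These cells, however, are as bright as the internal positive control. They were also selected by CD7 and CD26 loss, so their uniformity was not created by the gate. The ordinary reading applies: 98% is well above the 85% threshold, with ample events. I will report a phenotypically abnormal, TRBC1-restricted CD4+ population that supports clonality, to be interpreted alongside the skin findings.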